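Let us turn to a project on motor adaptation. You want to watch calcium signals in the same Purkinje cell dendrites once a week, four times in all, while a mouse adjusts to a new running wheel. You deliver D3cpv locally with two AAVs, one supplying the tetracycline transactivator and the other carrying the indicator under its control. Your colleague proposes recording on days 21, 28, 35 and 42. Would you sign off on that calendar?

Ask first when the cells will stop being usable. Nearby interneurons expressing D3cpv directly from the synapsin promoter are bright by days 3–4 and may last only until day 6, or day 12 with mannitol. Your amplified Purkinje cells get longer, roughly three weeks, or six with mannitol. So your colleague could be starting just as they fail.

Take the cautious limits, day 18 without mannitol and day 41 with it, and count backward. The latest start is the deadline minus the number of gaps times their length. Three seven-day gaps cannot fit before day 18. Give intraperitoneal mannitol, 15% at 30 mL/kg, 15 minutes before the viruses, and you can start as late as day 20. Book days 18, 25, 32 and 39, with recovery and training finished beforehand.

The evidence is slim, so run a pilot with stacks every two to three days, confirm adequate signal, and set your deadline two to three days before the first damage. Keep taking stacks during the experiment and three days afterward. A Purkinje cell can have normal resting calcium and still disappear.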